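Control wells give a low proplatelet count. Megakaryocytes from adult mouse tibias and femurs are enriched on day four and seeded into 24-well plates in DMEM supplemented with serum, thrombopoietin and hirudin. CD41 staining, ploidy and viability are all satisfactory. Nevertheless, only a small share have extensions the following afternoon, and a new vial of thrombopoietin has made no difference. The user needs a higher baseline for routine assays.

Each cell scored as positive has passed through several endomitotic cycles and then extended proplatelets, almost always in G1 and typically after clustering its centrosomes. Growth medium suits the cycling stage, but carrying its serum into the assay lowers the count. Serum withdrawal seems to keep mature cells in G1.

1. Grow the marrow for three to four days in DMEM with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. Do not starve it early, which could limit polyploidization.
2. Run the albumin gradient and rinse the recovered cells gently without serum.
3. **Resuspend them immediately in warm, serum-free DMEM.** This is the decisive change. Hirudin, usually necessary for marrow cells in serum, is now optional. Use one thrombopoietin concentration across comparisons, as its value here is uncertain.
4. Collect images hourly for 24 hours and report 100 × proplatelet-bearing megakaryocytes / all megakaryocytes.
5. Verify that extensions are beaded and tubulin-rich. Measure viability and absolute numbers, because losing round cells shrinks the denominator.
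6. In parallel wells, look for brighter cyclin D1 staining at three hours and more cells with clustered, pericentrin-positive centrosomes at four. Ki67 positivity may rise, so its persistence does not signal failure.
7. Measure your own gain by dividing at least three independent preparations between complete and serum-free medium. Support comes from one laboratory, and findings from others are mixed. Use spare serum-free wells to test hirudin and thrombopoietin.

If the assay requires serum, try the CDK4/6 inhibitor palbociclib at 50 nM alongside a vehicle control. Adding it to starved cells has no established advantage.

Expect starvation to give smaller and more plentiful tips. Retain a serum condition when examining morphology, cell cycle control or a stimulant whose effect could be hidden. A better 24-hour count does not establish that released platelets function or that longer assays benefit.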